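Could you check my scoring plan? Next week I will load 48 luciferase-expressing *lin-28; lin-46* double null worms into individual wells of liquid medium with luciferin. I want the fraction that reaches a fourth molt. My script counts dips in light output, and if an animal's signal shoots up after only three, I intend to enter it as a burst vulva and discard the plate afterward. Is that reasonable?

Keep the plate, and enter those animals as suspected defective molts. In this double mutant in liquid, a rise replacing the fourth dip accompanies failed shedding of the pharyngeal cuticle, so your script would miss likely attempts. Bursting also increases light, which is why you need to look.

Stop after the rise and recover the worms, keeping their well identities. Compare them with normally dipping platemates under differential interference contrast, checking for attached mouth cuticle, a torn pharynx and vulval rupture. Count confirmed shedding failures as defective fourth molts, listed separately from completed ones.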